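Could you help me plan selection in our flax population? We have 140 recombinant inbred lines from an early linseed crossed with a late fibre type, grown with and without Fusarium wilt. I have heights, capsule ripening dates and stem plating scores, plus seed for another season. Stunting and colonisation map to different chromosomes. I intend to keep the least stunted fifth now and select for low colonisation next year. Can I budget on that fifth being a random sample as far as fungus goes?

Not yet. Traits with separate mapped loci can still correlate if both follow development time, and your parents differ in maturity. Work out that path before discarding anything.

1. Define D as each line's days to capsule maturity in the uninoculated plants. Infection can shift timing unequally among lines.

2. Calculate H as mean inoculated height divided by mean control height, so that short linseed types are not counted as stunted.

3. Define C as the percentage of stem pieces yielding fungus. Check that lines were sampled at a matched stage, and arrange this next time if they were not. Plating is useful for light colonisation, while quantitative PCR better separates heavily colonised lines.

4. Calculate r(H,D) × r(C,D), the correlation expected from development alone. This matters most for your decision. If both correlations were −0.5, you would expect +0.25, and your least stunted fifth would lean towards early, more colonised lines. Opposite signs would predict a lean towards less fungus.

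5. Compare that prediction with the observed r(H,C). Calculate what remains as [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstrap whole lines for an interval. A narrow interval around zero means timing could explain the association, although it does not prove causation.

6. Repeat in another season with both parents as references. Analyse each run separately, because stunting ranks can change with season.

7. Map D and compare its loci with those for H and C. Overlap could mean linkage or pleiotropy. If the loci for H do not repeat, map inoculated height with genetic dwarfs excluded, and confirm that those loci are absent in controls.

The evidence for this pattern is narrow and comes from Verticillium in Arabidopsis, so let your own correlations establish the direction in flax. You already have plating scores, so select on both traits this year.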